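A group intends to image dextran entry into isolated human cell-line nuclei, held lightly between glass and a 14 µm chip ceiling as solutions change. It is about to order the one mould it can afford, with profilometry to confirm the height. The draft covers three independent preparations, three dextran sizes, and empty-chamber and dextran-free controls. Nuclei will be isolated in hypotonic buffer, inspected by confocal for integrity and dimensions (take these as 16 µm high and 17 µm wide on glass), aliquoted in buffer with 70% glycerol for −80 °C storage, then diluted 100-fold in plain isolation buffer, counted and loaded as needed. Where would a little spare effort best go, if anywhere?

A 14 µm ceiling compresses a 16 µm nucleus by only 2 µm. A loss of 12.5% in height, or about a third of the volume if shrinkage is uniform, would remove the grip altogether. Profilometry will establish the height of the mould, but the fit depends equally on the height of the nuclei actually loaded.

Those nuclei will have passed through 70% glycerol, storage at −80 °C and a hundredfold dilution since they were measured. Glycerol storage is a convention from biochemical work, where nuclei need to retain chromatin and enzyme activity, and a modest change in size or a torn envelope may matter little. Here size holds the specimen in place and the envelope is the barrier being measured, so success in that setting offers limited assurance.

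Osmotic bursting on dilution is less threatening than it would be for cells, because glycerol passes through nuclear pores. However, concentrated glycerol also alters chromatin hydration and packing, and nuclei swollen in hypotonic buffer have room to contract. Returning them to that buffer may restore their dimensions, but nothing in the draft shows that recovery is complete. Smaller nuclei would wash away during solution changes, leaving few to image and favouring the largest.

The remaining design is adequate. Three preparations address isolation variability, empty chambers reveal the timing of solution exchange, and dextran-free samples give the background. None of these would expose a mismatch until the only mould had been paid for.

The spare effort should therefore go into repeating the confocal inspection on a stored, thawed and diluted aliquot before ordering, measuring height on glass with a normally excluded large dextran in the buffer. If the nuclei remain near 16 µm and exclude it, order the 14 µm mould. If they are intact but have changed size, set the ceiling about 2 µm below their new height. If they leak, keep the 14 µm design and load freshly isolated nuclei.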